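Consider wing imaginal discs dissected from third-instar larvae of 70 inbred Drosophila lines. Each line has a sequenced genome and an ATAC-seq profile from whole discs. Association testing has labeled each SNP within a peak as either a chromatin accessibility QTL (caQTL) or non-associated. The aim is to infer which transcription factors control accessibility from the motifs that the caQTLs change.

Test each cell type's accessible regions separately, drawing both caQTLs and controls from them. An independent, stage-matched single-cell ATAC atlas can supply the regions.

This follows because a motif change affects accessibility only where its factor acts. Suppose those regions hold a fraction f of all caQTLs. Let SNPs alter the motif by chance at rate b, while caQTLs in those regions alter it at rate b + e.

The pooled caQTL rate is f(b + e) + (1 − f)b = b + fe. If f is a tenth, only a tenth of the excess survives. GC matching leaves f unchanged, whereas restriction pushes it toward one.

In reality, b also varies, because a cell type's regions are rich in its own motifs. Controls must therefore share those regions.

For each motif and region set, score both alleles, tabulate altered versus unaltered against caQTL versus control, and apply Fisher's exact test, correcting across all combinations. For ubiquitous factors, f is already near one, so retain a pooled test as well.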